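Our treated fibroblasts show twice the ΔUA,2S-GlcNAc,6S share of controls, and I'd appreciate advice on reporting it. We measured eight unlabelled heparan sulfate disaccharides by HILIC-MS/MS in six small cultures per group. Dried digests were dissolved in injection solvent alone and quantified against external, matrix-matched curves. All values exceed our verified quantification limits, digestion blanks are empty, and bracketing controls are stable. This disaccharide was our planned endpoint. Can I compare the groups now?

Yes, you can. This disaccharide can be inflated in small samples when a similar internal standard, such as ΔUA,2S-GlcNCOEt,6S, contributes background. You calibrated externally and added no such compound, so that explanation does not apply.

For each culture, divide its molar amount by the sum of all eight and multiply by 100. Plot the individual percentages and compare groups with Welch's t-test, treating independent cultures as replicates. Report the difference with its confidence interval, and include absolute amounts, because a share can also rise when other disaccharides fall.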